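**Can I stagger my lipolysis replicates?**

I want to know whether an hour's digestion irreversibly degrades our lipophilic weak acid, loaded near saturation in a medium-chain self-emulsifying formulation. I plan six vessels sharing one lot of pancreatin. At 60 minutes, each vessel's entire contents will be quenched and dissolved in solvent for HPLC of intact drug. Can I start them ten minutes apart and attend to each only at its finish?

**Best answer**

Variation between enzyme lots is the usual concern, but you are using just one.

A single final measurement can be risky when an early effect disappears, as in stem cell screens where the cells that differentiate first are outgrown before harvest. For that to matter, the quantity you measure has to be able to recover. Aqueous concentration can: with these formulations it may plunge in the first minutes of digestion, as drug enters dense oil and precipitate, and then climb back.

That may well happen in your vessels, but you dissolve everything. Intact drug counts equally whichever phase it occupies, and irreversibly degraded drug stays degraded. So go ahead and stagger the starts, quench each vessel at its own 60 minutes, and report intact drug as a percentage of the amount loaded.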